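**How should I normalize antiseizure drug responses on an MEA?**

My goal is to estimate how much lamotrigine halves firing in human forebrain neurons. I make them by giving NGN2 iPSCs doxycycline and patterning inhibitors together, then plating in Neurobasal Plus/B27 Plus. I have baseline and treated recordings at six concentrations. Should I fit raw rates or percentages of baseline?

**Best answer:** Use percentages of each well's baseline, corrected for vehicle. However, your curve may not describe forebrain neurons. Plus at plating drives young NGN2 cells toward posterior identities, which may respond differently, and normalization cannot repair that.

Grow a new batch in regular Neurobasal with retinoid-free B27 for its first week on the array, and only then feed with Plus. Also move patterning to the four to six days before doxycycline, with six preferred. Since posterior cells fire too, confirm strong FOXG1 and TBR1 and little HOXA1 in sister wells before dosing.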